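How often am I measuring what my label has done? I have been reading that a light-driven ion pump can lose its current in frog eggs when a tag is fused directly to its tail. The tag possibly obstructs it or hinders delivery to the surface, yet many related pumps tolerate such fusions.

Chemists meet something similar when two dyed peptides assemble into fibres. Swap which peptide carries which dye, and the apparent mixing can change, probably because the dyes disturb each peptide differently. In both cases, what an attachment does depends on its carrier.

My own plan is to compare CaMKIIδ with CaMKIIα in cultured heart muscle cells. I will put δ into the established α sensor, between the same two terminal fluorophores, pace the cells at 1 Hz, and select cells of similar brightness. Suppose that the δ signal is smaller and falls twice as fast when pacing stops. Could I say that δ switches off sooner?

My isoforms are like the two peptides: identical labels needn't burden them equally. And α, like a tolerant pump, can't vouch for its relatives. What I stand to lose is assembly. CaMKII stays active through phosphorylation between adjacent subunits, so incomplete complexes should give less buildup and faster decay, which I would wrongly credit to δ.

For δ this is only a suspicion, but the design that leaves α intact does appear to disrupt β in lysate. I need each sensor's oligomeric state before interpreting amplitude or decay. I'll run HEK293 lysates on Superose 6, following fluorescence, beside singly tagged references of each isoform, and exclude cleavage on a denaturing gel. If δ shows excess late peaks, I'll move the tags or change linkers, then size and image again. A difference that vanishes as assembly recovers would point to an artefact.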